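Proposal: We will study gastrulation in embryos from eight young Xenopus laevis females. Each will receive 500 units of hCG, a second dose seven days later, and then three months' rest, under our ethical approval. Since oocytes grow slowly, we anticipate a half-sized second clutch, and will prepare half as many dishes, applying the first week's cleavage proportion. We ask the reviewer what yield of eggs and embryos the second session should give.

Review: Many readers would fear wearing the animals down with continual induction, but the schedule gives three months' rest after each pair.

My concern is that the forecast for a reused source adjusts quantity while holding performance constant. Output depends on both, and a plausible story about depletion doesn't establish which will move. Discounting the wrong one puts the spare capacity in the wrong place.

Here quantity is clutch size and performance is cleavage, and the proposal probably has them backwards. Slow oocyte growth doesn't imply an empty ovary, because all stages are present at once. With half the dishes, the authors would discard available eggs and might get only a third of the first session's embryos.

They should expect about as many eggs as at the first induction, and budget for about two-thirds of the first cleavage proportion. The yield is the firmer prediction. The decline in cleavage has no known cause and could be smaller, and individual clutches may fail altogether.

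I recommend measuring the first week's cleavage proportion, p, in about 200 eggs per female. For E embryos in the second week, inseminate E / (0.65 × p) eggs. Matching the first session means about 1.5 times the eggs and dishes, or additional females if every egg is already being used.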